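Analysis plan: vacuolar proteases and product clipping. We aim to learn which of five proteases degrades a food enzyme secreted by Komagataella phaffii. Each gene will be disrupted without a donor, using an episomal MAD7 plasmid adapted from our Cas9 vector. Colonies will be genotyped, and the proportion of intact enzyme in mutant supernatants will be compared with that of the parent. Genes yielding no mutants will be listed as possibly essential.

Mutant recovery with MAD7 in this yeast depends jointly on the nuclear localization signal and the exact coding sequence. The SV40 signal that suits Cas9 usually gives almost no edits, which could make dispensable genes look essential. We will therefore replace it with the host's Set7 signal, fused to an unaltered human-codon gene validated with that signal, because human optimizations differ severalfold. Since support comes from one locus and vector, we will first verify GUT1 disruption. Clipping comparisons will use only sequence-confirmed mutants, and failed targets will be reported as unresolved.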